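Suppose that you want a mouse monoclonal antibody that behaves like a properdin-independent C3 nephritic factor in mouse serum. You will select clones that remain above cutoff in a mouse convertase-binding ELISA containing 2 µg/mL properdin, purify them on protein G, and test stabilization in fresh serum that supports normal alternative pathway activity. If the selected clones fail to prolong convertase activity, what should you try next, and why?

Mouse complement is notoriously labile, but this serum is fresh and demonstrably active. The weaker link is the selection, which treats a positive score at one dose of a modifier as proof that the modifier doesn't matter. Such a score conceals any loss that stops short of the cutoff, and cannot show whether the bound molecule still works at another dose.

Among human nephritic factors, some stabilize in serum only when properdin is blocked, probably because they compete with it. These often remain ELISA-positive at 2 µg/mL, which is below the human circulating level. Whether mouse clones do the same is only a suspicion. If they do, the screen would pass them as independent, and the serum test would then dismiss real stabilizers as inert binders.

Continued binding does not demonstrate independence, so the next step is to measure convertase decay with and without functional properdin. Use properdin-deficient mouse serum with and without added properdin, or an inhibitor verified in mice. Include a control antibody, and score each condition when its own control activity has returned to background. Stabilization only without properdin would identify an inhibited clone, whereas failure in both conditions would leave no evidence of stabilization. Support this by titrating properdin in the ELISA from zero through 0.5–4 µg/mL and upwards, comparing half-maximal inhibition between clones. Accept as independent only a clone that stabilizes in both conditions.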